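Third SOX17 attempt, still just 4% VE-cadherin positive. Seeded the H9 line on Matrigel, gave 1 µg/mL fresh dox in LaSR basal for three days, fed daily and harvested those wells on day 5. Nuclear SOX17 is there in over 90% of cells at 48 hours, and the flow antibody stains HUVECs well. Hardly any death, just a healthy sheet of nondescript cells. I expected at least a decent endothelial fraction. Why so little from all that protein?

My best bet is that the cells need replating partway through induction. Left in their original wells, H9 cells can express plenty of SOX17 and barely convert, while sparse replating on day 2 can raise the VE-cadherin fraction roughly tenfold without growth factors. Why is unclear, since passaging changes density, contacts and matrix together and may select converting cells. Your controls make poor induction and a bad antibody unlikely, so a higher dox dose probably won't help.

1. Fix the replating first. Start dox at about 10% confluence. On day 2, dissociate with Accutase and replate at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and dox. Continuing dox to day 4 or 5 adds a smaller gain.

2. Add 25 ng/mL FGF2 from day 2, mainly for CD31, which stays low with SOX17 alone or with VEGF. After dox, use an endothelial medium such as EGM-2 with VEGF to support the cells that convert.

3. If replated cells stay low, the medium or starting state may be wrong. Compare LaSR basal with mTeSR and plain DMEM/F12 during induction, since the base strongly affects ETV2, though SOX17's preferences may differ. SOX17 also drives endoderm, so try 6 µM CHIR99021 for 48 hours before dox, so that the protein appears in mesoderm.

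4. The harvest may undercount them. VE-cadherin is trypsin sensitive, and HUVECs only control for that if detached identically. Use brief Accutase and stain one well in place. Include day 7 in case conversion is simply slow.

Next time, run one plate comparing your current condition, replating alone, replating with five days of dox, and that plus FGF2. Give each a no-dox partner, including any later CHIR arm, because CHIR and VEGF produce endothelium on their own. Read VE-cadherin with CD34 and CD31, count cells to check that yield rises too, and stain spare wells for FOXA2 and OCT4. FOXA2 suggests endoderm and favours priming, persistent OCT4 suggests failure to leave pluripotency, and widespread junctional VE-cadherin despite poor flow results implicates the harvest.

If all arms stay low, sequence the insert, since staining doesn't prove the protein is functional. If you mainly need endothelial cells, switch to ETV2, the better established driver, for three days in plain DMEM/F12 or 48 hours after CHIR priming, or enrich CHIR and VEGF cultures with CD144 beads.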